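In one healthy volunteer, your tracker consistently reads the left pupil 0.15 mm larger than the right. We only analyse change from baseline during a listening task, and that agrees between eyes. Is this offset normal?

Yes, that is normal. Small differences between the pupils are common in healthy people, and 0.15 mm is well below the roughly 0.4 mm usually used to define anisocoria. It may be a real difference or a small measurement offset from camera angle or spectacle lenses.

Either way, subtracting each eye's own baseline removes a constant offset, and the agreement between your change scores is the check that matters. Keep the volunteer in, with no further correction.

If you average the eyes, baseline each one first. Otherwise, losing one eye briefly will put an artificial step of about 0.075 mm into the average, which is enough to matter beside a small listening effect.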